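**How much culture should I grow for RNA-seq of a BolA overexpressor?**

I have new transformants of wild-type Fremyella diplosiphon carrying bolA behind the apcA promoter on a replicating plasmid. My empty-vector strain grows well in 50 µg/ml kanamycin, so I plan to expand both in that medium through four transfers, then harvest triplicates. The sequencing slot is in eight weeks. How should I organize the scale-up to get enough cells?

Change the kanamycin first, or you may have nothing to harvest. This overexpressor may sustain only about a tenth of the empty-vector dose, probably because stronger selection favors more plasmid copies and lethal BolA levels. Expand both strains at 3.5 µg/ml, with backups near 2. At every transfer, pellet a sample and look for blue or pink supernatant, which signals lysis. Don't raise the dose because a first flask thrives, since early growth can overstate the sustainable dose about fourfold. Size your harvest from cultures that survive several transfers and still overexpress BolA by immunoblot.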